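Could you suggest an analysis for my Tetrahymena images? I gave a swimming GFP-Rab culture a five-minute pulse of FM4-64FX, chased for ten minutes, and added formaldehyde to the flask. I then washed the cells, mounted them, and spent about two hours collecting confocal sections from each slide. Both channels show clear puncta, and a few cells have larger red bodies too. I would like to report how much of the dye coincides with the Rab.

You can use a standard colocalization analysis on all intact, well-imaged cells. Long sessions cause trouble when Tetrahymena are immobilized alive, particularly in polyethylene oxide, because they can develop apparent multivesicular phagosomes that gather the dye. Your cells were fixed in the flask, so they could not respond to mounting. The larger bodies cannot be blamed on that response, and dropping the cells that contain them would bias your sample.

Outline each cell, subtract background, and threshold the two channels separately, using a consistent rule that retains bright structures. Sum the dye intensity in pixels belonging to both masks, and divide by the summed dye intensity in the whole dye mask. Do the equivalent for GFP, and report both fractions per cell, summarized by independent culture.

Use singly labeled and unlabeled cells, fixed in the same way, to check bleed-through and autofluorescence. Confirm that the channels are aligned and that the signal is neither saturated nor fading. If those routine checks pass, pool the early and late images.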